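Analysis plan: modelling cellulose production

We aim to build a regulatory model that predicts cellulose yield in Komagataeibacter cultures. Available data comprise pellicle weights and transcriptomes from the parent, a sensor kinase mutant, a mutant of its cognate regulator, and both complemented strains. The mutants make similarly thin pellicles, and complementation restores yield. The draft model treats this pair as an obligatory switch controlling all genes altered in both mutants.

Add a mutant lacking both genes before fitting the model. Either protein left alone might depress yield and disturb transcription, and complementation cannot distinguish this from lost signalling. Evidence on how often that occurs is sparse.

Measure the double alongside the existing strains. Retain the system as necessary for normal yield only if the double has a defect that restoring both genes corrects. Drop that requirement for these conditions if the confidence interval excludes a meaningful loss. Assign candidate targets from the double versus the parent, flagging changes confined to the singles as possible side effects.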